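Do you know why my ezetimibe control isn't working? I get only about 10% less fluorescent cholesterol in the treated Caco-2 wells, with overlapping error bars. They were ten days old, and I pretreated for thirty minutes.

My best bet is that most of your signal bypasses NPC1L1, ezetimibe's target, and that young cells make this worse. Check which probe you have, since 22-NBD-cholesterol can enter Caco-2 cells with little dependence on micelles or receptors, and extra wells won't fix that. Its response to ezetimibe varies between labs, and a drop at 50 to 100 µM could be off-target, so check it with NPC1L1 knockdown before trusting it. BODIPY-cholesterol is a better mimic, but it also enters membranes passively, especially when delivered from solvent or cyclodextrin. I would give it in mixed micelles, starting with about 5 mM taurocholate, 0.3 mM oleate and a few micromolar probe in serum-free medium for one to two hours. Check that the monolayer tolerates the mixture.

Next comes cell age. At ten days, Caco-2 cells are usually only partly differentiated, and NPC1L1 can be low. Grow them for 18 to 21 days, ideally on inserts, feeding every two or three days, and add the micelles apically. Expression varies between stocks, so check yours by qPCR or blot.

The short pretreatment is less likely to be the main problem, but it is easy to improve. Try 10, 30 and 100 µM ezetimibe for two hours, and keep it present during uptake. Match the DMSO at 0.5% or less, and watch for precipitation and toxicity at the top dose. Afterwards, wash three times with cold buffer, including about 1 mM taurocholate or 0.5% BSA in the first two to remove adherent probe. Subtract cell-free blanks and normalise to protein or DNA.

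To tell these apart quickly, compare ten-day and three-week cells with your current delivery and with micelles, each with and without ezetimibe, using four to six wells apiece. Improvement with micelles points to delivery, while improvement only in older cells points to differentiation. With NBD-cholesterol, neither change may help, so a flat result would not show that NPC1L1 is inactive. A parallel plate at 4°C gives a rough measure of surface sticking.

Expect partial inhibition even when it works, as Caco-2 cells often respond modestly, and a reproducible 30% would be respectable. If you remain near 10%, switch to tritiated cholesterol in micelles, or use cells overexpressing NPC1L1 alongside their parental line, which should give you a clearer specific signal.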